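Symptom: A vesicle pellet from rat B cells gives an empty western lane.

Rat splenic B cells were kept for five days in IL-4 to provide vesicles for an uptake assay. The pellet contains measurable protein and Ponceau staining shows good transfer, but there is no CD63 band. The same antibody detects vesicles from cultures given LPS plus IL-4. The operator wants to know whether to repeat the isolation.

Likely cause: The marker may not suit the culture condition. Repeating the isolation could produce the same empty lane.

In mouse splenic B cells at seven days, vesicles from IL-4 alone blot reliably for CD9, but not for CD81 or CD63. Strong CD81 comes with LPS, and strong CD63 with LPS plus IL-4. CD9 is therefore the choice for IL-4-only mouse preparations. That guidance has a narrow basis and is not established for rats or five-day cultures.

Remedy:

1. Keep the pellet, and make a pilot preparation under each condition.
2. Compare CD9, CD81 and CD63 using rat-reactive antibodies and about 10 µg per lane in non-reducing buffer.
3. Include lysate, a known positive and processed cell-free medium, since serum can carry CD9.
4. Adopt a marker that is clear in every condition, and retest the pellet with it.
5. Accept the pellet if that marker exceeds the medium control and calnexin appears only in the lysate.

Suspect the isolation if all three markers stay blank while their positive controls work.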